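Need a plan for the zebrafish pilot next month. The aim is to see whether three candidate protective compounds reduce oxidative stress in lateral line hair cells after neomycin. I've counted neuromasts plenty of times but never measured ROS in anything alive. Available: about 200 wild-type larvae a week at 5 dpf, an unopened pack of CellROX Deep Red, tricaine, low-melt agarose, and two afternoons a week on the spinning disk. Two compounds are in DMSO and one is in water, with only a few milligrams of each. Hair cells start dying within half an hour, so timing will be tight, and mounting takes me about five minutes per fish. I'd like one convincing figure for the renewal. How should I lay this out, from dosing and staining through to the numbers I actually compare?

I'd use one early, fixed imaging time with staggered dosing, and spend week one finding it. Load larvae with 5 µM CellROX for 30 minutes in the dark, rinse, mount in thin 1% agarose with tricaine, add 200 µM neomycin, and image every two minutes. Pick a time before cells fragment, probably 10 to 15 minutes. Include unstained fish and a peroxide control (try 1 mM). If cells die too fast, use 50 to 100 µM neomycin. Meanwhile, check compound tolerance at 1, 10 and 50 µM in 500 µL wells to spare your stocks.

In weeks two to four, run five groups: vehicle, neomycin, and neomycin plus each compound, all in 0.1% DMSO, including the water-soluble one. Pretreat for an hour, adding dye for the last half. Start one free-swimming fish in neomycin plus its compound every ten minutes, mounting five minutes before imaging. Confirm the timing first, since agarose slows delivery. Four fish per group, in randomized order, fills an afternoon.

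Image the same three neuromasts at fixed, low laser power, outline them blind in brightfield, subtract background, and average to one value per fish. Compare each compound with neomycin alone using Dunnett's test, with session as a block.

For the figure, show representative images, per-fish values, and sibling hair cell counts after an hour. Check any hit with labeled aminoglycoside or FM1-43 uptake, because blocking neomycin entry also lowers ROS.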